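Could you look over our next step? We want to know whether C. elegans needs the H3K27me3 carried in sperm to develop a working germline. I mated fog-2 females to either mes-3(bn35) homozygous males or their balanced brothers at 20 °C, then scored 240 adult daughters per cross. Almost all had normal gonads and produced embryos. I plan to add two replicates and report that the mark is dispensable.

Counts like these arise from the mother's background as well as the sperm. Unmarked sperm reportedly cause sterility only when mothers are both mes-3/+ and homozygous fem-2(ts). Yours are neither, so further replicates could simply repeat a false negative. Run this beside your cross.

1. Maintain mes-3(bn35)/hT2-GFP; fem-2(b245ts) at 15 °C as the source of both parents.
2. Move L4 hermaphrodites to 24 °C. Take their GFP-positive, feminized daughters as mothers, confirming that they cannot self.
3. Raise males at 15 °C. GFP-negative sons of heterozygotes supply unmarked sperm, and their GFP-positive brothers supply marked sperm.
4. Mate and rear at 15 °C.
5. Score adult hermaphrodites in at least three independent experiments, comparing sperm types within each offspring genotype.

Expect few sterile controls but mostly sterile offspring from unmarked sperm, even among heterozygotes. Zygotic rescue is therefore a poor first explanation for your result.

The background requirement is thinly documented, so once this works, test fog-2 and rearing temperature separately, keeping the mothers' temperature history fixed. Give maternal genotype and temperatures with any conclusion.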